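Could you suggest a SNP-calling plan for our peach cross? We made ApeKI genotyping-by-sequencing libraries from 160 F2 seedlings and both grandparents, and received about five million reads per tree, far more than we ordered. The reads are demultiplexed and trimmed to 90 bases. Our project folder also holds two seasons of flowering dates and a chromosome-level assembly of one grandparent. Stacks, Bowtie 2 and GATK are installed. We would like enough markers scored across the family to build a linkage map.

The usual approach is to align reads to a genome and call variants, and its main weakness is that it needs a suitable genome. Without one, people assemble tags within samples and merge them with cstacks, which can silently discard most shared tags, particularly in deep libraries. The remedy then is to pool sample-labelled consensus sequences, recluster them with `ustacks -m 1`, filter by presence and collapse tags at 98% identity.

You, however, have an assembly of a grandparent of this very family. Its coordinates establish which reads belong to the same locus in different trees, so there is no catalogue merge in which to lose them. Go ahead with ordinary alignment.

1. Check that barcodes and adapters are gone, and flag seedlings with very few reads.
2. Index the assembly with `bowtie2-build`. Align each tree separately with Bowtie 2, giving it its own read group, then sort and index the alignments.
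3. Exclude ambiguous placements, starting with a mapping quality cutoff of 20. Do not remove duplicates by position, because independent restriction fragments naturally start at the same base.
4. Run GATK HaplotypeCaller in GVCF mode on each tree, then genotype the family jointly.
5. Set genotypes with fewer than about eight reads to missing, since shallow coverage can make heterozygotes look homozygous. Keep SNPs scored in most seedlings.
6. Select markers at which the grandparents are homozygous for different alleles, and compare their segregation with the expected 1:2:1 ratio. Inspect sites that combine unusual depth with excess heterozygosity, as they may represent paralogs.
7. Build the linkage groups and compare their marker order with the assembly.

Your additional reads should simply give you more confident genotypes and fewer gaps.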